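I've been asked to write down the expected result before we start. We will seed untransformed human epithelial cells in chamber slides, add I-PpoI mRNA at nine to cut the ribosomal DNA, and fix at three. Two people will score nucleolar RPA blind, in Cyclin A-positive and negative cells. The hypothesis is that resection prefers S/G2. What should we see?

We start a process and then look once, six hours later. That tells me where each group ends up, but groups moving on different schedules can end up together. I remember this from insect rearing: boxes of larvae on different feeds can differ greatly in temperature midway, yet read alike at harvest.

My two boxes are S/G2 and G1, and my thermometer is RPA. The analogy can't give me their schedules, but those are known. S/G2 cells have nearly all the signal during the first 2 hours, and G1 cells start at about 4. Recutting may be responsible, although G1 resection could just be slow. So I expect RPA in both groups, and a shrunken difference that could make us reject a correct hypothesis.

I'll ask for slides fixed at nine, ten, eleven, one and three. If we can afford only one, it should be eleven, the 2-hour point. We'll need γH2AX to show that both groups are comparably cut by then. The hypothesis gets tested at 1 to 2 hours, and afternoon G1 signal gets reported separately as resection after extended nuclease exposure.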